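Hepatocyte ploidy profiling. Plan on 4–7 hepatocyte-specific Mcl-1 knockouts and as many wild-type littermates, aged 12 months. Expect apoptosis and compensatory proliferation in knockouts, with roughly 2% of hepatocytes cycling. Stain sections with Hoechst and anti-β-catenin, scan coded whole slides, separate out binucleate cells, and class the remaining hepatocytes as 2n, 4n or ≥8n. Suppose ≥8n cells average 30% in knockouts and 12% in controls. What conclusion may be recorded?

Your signal starts as DNA in the living hepatocyte, where replication can masquerade as polyploidy: a 4n cell in G2 contains as much DNA as a resting 8n cell. But with roughly 2% cycling, even misclassifying every one would explain only about two of the eighteen percentage points. Cells lingering after replication without dividing have really doubled their genomes. Apoptotic cells, meanwhile, mostly fragment and are cleared, so you are describing the survivors.

Next, sectioning leaves part of many nuclei in the block. Large nuclei are more likely to be hit, which inflates their share somewhat, but also more likely to be truncated and assigned too low a class. Some binucleate cells will lose a nucleus from the plane and appear mononucleate. These effects operate in both genotypes and make the absolute percentages approximate, but are unlikely to create a 2.5-fold difference. Hoechst then converts the remaining DNA into signal. Use integrated intensity alongside nuclear size, with the same calibration throughout, so that swelling alone doesn't count as extra DNA. β-catenin outlines help exclude neighbouring and inflammatory cells, and any tumour nodules, plausible at this age, should be scored separately.

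Finally, setting binucleate cells aside changes the denominator. For that alone to turn 12% into 30%, the mononucleate pool would have to shrink by 60% through selective loss of lower-ploidy cells, which is implausibly large. Report the binucleate fraction alongside, though, because a cell with two 4n nuclei is also octoploid and is absent from this count.

You can record that hepatocyte-specific Mcl-1 loss increases the proportion of highly polyploid mononucleate hepatocytes at 12 months, from about 12% to 30% scored as ≥8n. This fits chronic apoptosis and compensatory proliferation, but does not show that Mcl-1 controls ploidy directly or identify how the extra genomes arose.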